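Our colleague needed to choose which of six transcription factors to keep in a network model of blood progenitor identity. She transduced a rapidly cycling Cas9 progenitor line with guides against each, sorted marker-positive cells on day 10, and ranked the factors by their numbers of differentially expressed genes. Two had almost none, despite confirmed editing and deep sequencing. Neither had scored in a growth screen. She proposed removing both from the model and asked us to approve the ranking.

Review: Keep both factors for now, because the ranking measures only what remained on day 10. In a proliferating pool, a broad response can be present on days 3–5 and gone by about day 7. An influential factor could therefore finish last.

Marker-positive cells are a mixture, and those retaining function may displace the nulls. With a null fraction f and a true fold change r, the observed change is roughly 1 − f + fr. A fourfold reduction thus reads as a 30% fall at f = 0.4, but under 8% at f = 0.1. Compensation could also erase the signal. Sequencing depth, confirmed edits and a negative growth screen cannot exclude either explanation.

Mark the two factors as undetermined. Repeat all six with matched controls at day 4, or day 2 for any essential factor, and rebuild the ranking from responses that agree across guides. Fading has limited support and other groups' findings differ, so test for it by adding days 3, 5 and 10, measuring frameshifts or protein loss each time.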